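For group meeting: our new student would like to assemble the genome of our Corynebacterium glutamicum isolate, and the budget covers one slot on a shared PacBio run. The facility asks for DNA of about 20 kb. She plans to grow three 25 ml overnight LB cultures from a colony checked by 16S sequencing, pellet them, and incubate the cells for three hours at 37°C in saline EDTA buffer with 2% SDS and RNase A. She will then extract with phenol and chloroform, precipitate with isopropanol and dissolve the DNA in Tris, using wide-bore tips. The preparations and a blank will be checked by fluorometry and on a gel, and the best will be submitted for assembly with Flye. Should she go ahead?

We have one sequencing slot, so we need enough long, clean DNA before we spend it. The genome is only about 3.3 Mb, so even a shared run should give ample coverage, and Flye should cope with its repeats. The 16S check makes the wrong organism unlikely, and wide-bore tips with gentle mixing should preserve 20 kb fragments. A 25 ml overnight culture also holds far more DNA than the facility is likely to need, provided we can get it out.

That is where we should be doubtful. Corynebacterium has thick peptidoglycan linked to arabinogalactan and an outer layer of mycolic acids, and nothing in this buffer cuts that wall. SDS and EDTA would open E. coli, but here they will probably leave most cells intact, to be discarded at the phenol interface. Would more cells or a longer incubation help? We would mostly get more unbroken cells, and the little DNA released might come disproportionately from dead, degraded ones. All three preparations share this weakness, so choosing the best would not rescue us. Fluorometry and the gel would probably protect the slot, but only by telling us to start again.

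Bead beating would open the cells, at the risk of shearing away the length we need. Lysozyme is gentler, although this organism is fairly tolerant of it, so it needs a generous dose and time to act before SDS denatures it. RNase A is also likely to work poorly in 2% SDS.

She should go ahead only after changing the lysis. We would have her resuspend each pellet in Tris-EDTA with 20 mg/ml lysozyme and the RNase A, incubate for two to three hours at 37°C, and only then add the SDS. She should try one pellet first, keeping the others frozen, and process the rest once it gives a viscous lysate and enough DNA running above 20 kb.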